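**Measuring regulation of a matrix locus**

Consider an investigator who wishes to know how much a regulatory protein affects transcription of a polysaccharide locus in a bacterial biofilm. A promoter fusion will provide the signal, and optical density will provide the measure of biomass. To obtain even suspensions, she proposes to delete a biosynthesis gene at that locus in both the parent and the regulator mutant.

A regulator's measured effect can depend on whether the cells make matrix. Removing LitR from Vibrio fischeri ES114 raises sypA reporter activity about twofold in a sypQ mutant, but only slightly with the locus intact. This unexplained behavior is documented for static growth in calcium-supplemented LBS. Other systems need their own check.

Four strains are required: the parent, each single mutant and the double mutant. They are grown as for a biofilm assay beside a promoterless control. After a routine aliquot is assayed, the rest of each culture, including attached and floating growth, is lysed. Lysis is confirmed microscopically, and activity is normalized to protein. Such harvesting aims to remove sampling bias, although its success has not been demonstrated.

The regulator's fold effect is then compared between backgrounds. A mismatch limited to aliquots points toward measurement bias, whereas one persisting in complete lysates supports a biological difference. Unbroken clumps or signals close to the control make the test inconclusive. Agreement between whole cultures justifies using the nonclumping pair. Otherwise, conclusions should rest on the intact pair's whole cultures.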